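Anyone testing platelets would assume that restoring calcium to citrated blood improves aggregation. With the activator TRAP it does, once the blood has rested. Five minutes after the draw, plain saline apparently does better, for unknown reasons.

I also read about fungal glutathione transferases. Their usual partner, glutathione, accelerates some on a test ester but makes others undetectable, probably by crowding the ester out. Both readings tell me that a ranking can belong to the test conditions as much as to the candidates.

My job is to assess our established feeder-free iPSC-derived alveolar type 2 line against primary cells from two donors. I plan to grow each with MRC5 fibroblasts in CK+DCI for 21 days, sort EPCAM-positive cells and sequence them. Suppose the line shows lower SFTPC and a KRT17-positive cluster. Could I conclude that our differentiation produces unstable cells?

I would be judging two kinds of cell under one kind's routine, which tends to shortchange the other. MRC5 is my glutathione, helpful to one candidate and harmful to another, and culture length is my delay. The mechanisms differ, but the effect here is known, albeit from one line: these fibroblasts lower SFTPC and push some derived cells into a KRT17-positive transitional state within a week. Long culture also raises KRT17. I could condemn the differentiation for something I did afterwards.

My benchmark must therefore be feeder-free. I'll start primary cocultures 21 days before capture and plate the line alone seven days before, at 400 cells/µL, so that confluence is similar. I'll sort without an SFTPC gate. Only if the cluster persists there will I start questioning the line.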